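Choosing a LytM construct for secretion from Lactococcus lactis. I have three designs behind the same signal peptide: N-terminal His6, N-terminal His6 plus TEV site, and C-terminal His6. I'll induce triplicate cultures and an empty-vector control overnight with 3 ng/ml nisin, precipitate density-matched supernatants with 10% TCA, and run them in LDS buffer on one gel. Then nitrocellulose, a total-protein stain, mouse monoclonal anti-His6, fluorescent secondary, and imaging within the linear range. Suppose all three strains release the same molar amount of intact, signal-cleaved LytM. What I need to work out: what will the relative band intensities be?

Band intensity on a western is the amount of protein on the membrane multiplied by how well the antibody binds it. An anti-His6 monoclonal sees a very short epitope, and its binding often depends on the neighbouring residues and on whether the histidines sit at a free end. Some clones need the terminal carboxyl group and barely detect N-terminal or internal tags, while others favour particular flanking sequences.

My constructs differ in exactly this respect. The C-terminal tag ends in a free carboxyl group. The two N-terminal tags follow whatever signal cleavage leaves behind, and run into either LytM or the TEV site. LDS unfolds the protein but leaves these sequence differences in place. Precipitation and transfer should be similar for such similar proteins, but matched loading and linear imaging cannot correct for unequal antibody binding.

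So equal molar amounts need not give 1:1:1 bands. They could differ severalfold, and one could be nearly invisible. The two N-terminal versions are the likelier pair to match, but I can't predict the ratios or the order without testing this clone. Picking the brightest band could mean picking the best epitope.

To compare secretion, I'll use the LytM band on the total-protein stain, if it stands clear of the empty-vector background. That should be about equal for all three. If it is too faint, I'll use an antibody against LytM itself, or calibrate anti-His6 with known amounts of each purified construct.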